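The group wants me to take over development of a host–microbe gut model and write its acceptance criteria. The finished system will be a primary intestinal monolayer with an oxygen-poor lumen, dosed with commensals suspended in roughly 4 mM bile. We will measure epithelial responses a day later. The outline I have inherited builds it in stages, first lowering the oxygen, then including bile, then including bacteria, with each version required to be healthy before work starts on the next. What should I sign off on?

The middle stage catches my eye: it holds cells in bile at low oxygen without bacteria, which the finished model never does. Duodenal monolayers can lose most of their cells within a day in that condition, and lose their barrier with commensals alone, yet remain healthy when given both. The outline could stop me one stage short of a working model, or push me into diluting the bile for no good reason.

How well that carries over to our cells and strains is something I have to find out. I will lay out a single plate with triplicates of plain medium, 4 mM bile, bacteria, and both added together, all at the final oxygen level. After 24 hours I will use live/dead staining and Lucifer Yellow permeability, as I cannot reliably tell a dead sheet by looking.

Should the combined wells fail, I will try 0, 2, 4 and 8 mM in the full system and take the passing dose closest to 4. If they match plain medium, I will sign off on 4 mM, even with both single-ingredient controls ruined.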